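A yeast geneticist would naturally assume that eliminating integrase, the enzyme that inserts a retrotransposon into chromosomes, stops only insertion. But in fission yeast the protein also promotes recombination, without catalysis. Eliminating it therefore exaggerates what failed insertion costs, and the fair control is a stable, inactive enzyme. An absent protein loses every job it had.

Now let us try a plant experiment.

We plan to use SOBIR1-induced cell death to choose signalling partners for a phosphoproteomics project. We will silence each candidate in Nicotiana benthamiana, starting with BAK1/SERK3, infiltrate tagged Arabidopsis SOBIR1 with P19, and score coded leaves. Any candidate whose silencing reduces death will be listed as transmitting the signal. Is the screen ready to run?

Again we are deleting a participant to learn about one activity, so other losses may inflate the effect. Silencing corresponds to eliminating integrase, and the second job may be supporting receptor accumulation. You couldn't guess this from kinase-dead SOBIR1, which accumulates more, but BAK1-silenced plants contain less SOBIR1. Our list could mistake receptor shortage for failed transmission.

So the screen needs additions. Immunoprecipitate SOBIR1 from equal total protein at about 40 hours, and flag any drop as confounded. Then, in unsilenced plants, compare wild-type BAK1 with the dominant-negative variants D416N and C408Y. List BAK1 if, at comparable receptor levels, they lower both death and phosphorylation per unit of SOBIR1.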